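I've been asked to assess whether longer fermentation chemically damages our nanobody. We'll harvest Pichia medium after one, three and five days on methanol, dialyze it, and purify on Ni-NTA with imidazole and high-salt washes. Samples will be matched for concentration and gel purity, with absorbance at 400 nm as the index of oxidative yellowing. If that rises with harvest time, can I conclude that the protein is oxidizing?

I would be reading a property of the solution as a change in the molecule. That holds only if purification leaves nothing else with the same property. Material adsorbed to a protein goes wherever the protein goes, and equally clean lanes say nothing about how much of it each sample holds.

Here the competing explanation is the yellow pigment of methanol-induced Pichia. It binds nanobodies, resists imidazole and even 1 M NaCl, and absorbs at my chosen wavelength. I don't know that older cultures deposit more, but if they do, I'd see exactly this trend with undamaged protein. We might then harvest early and sacrifice yield to prevent oxidation that never occurred.

So I'll split each harvest. One half gets the planned purification. The other, while still on the resin, also gets 20 column volumes of 1% LDAO in 20 mM Tris, 150 mM NaCl, pH 8.0, followed by 30 volumes without detergent. LDAO takes the pigment off nanobodies without noticeably reducing recovery. Our Triton X-100 won't serve, since it has no effect on the color.

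I'll compare full spectra at equal concentrations, blanked against elution buffer. If the trend disappears after LDAO, it reflected removable pigment. To claim oxidation, I'll need mass spectrometry of the LDAO-washed samples.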